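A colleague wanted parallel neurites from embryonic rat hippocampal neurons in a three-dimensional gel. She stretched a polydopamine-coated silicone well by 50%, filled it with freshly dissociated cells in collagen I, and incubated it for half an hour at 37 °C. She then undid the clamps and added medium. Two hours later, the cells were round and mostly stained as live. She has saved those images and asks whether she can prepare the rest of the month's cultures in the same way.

She should recast, releasing the clamps while the collagen is still partly liquid. Releasing that much stretch after setting can kill most neurons by day 3, even rounded ones that stain as live at two hours. A solid network probably passes damaging stress to the cells. Released early, the same strain preserves survival and aligns the young fibrils, so timing is the change that matters most.

She should load ice-cold, neutralized 2.5 mg/ml collagen with 2–4 million cells/ml, wait about five minutes at room temperature, and release as short fibrils first appear. Imaging labelled collagen will locate that moment for her batch. Only afterwards should the gel spend 30 minutes at 37 °C and receive medium. A 30–40% stretch is enough, and fibrils will run perpendicular to it.

The evidence for delayed death is qualitative and limited to one neuron type at 50% stretch. She can check her own gels at day 3 or later against an unstretched control, using live/dead staining and a metabolic assay.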